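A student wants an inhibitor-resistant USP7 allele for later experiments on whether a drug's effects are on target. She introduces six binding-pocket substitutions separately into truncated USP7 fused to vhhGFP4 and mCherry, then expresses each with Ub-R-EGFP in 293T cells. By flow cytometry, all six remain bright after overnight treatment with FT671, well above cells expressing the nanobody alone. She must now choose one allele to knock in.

A quick reading would label all six alleles active and resistant, although some could be drug-sensitive or even dead.

**1. Why does brightness fail to establish resistance?**

When held by unmodified vhhGFP4, USP7 stabilizes the reporter almost fully without catalysis, beyond what the nanobody does alone. Even inhibited wild-type enzyme would look resistant. Subtracting the dead-enzyme signal would leave almost nothing to measure.

**2. How should she rebuild the experiment?**

She should loosen binding with R35Q in the nanobody, at the arginine preceding the conserved framework 2 tryptophan. At equal mCherry levels, wild-type USP7 should now be bright, while catalytically dead and enzyme-free versions should be dim. FT671 must also dim the wild type. She can then transfer her six alleles into this backbone.

**3. Which allele deserves the knock-in?**

She should titrate FT671 on stable pools for 16–24 hours and choose an allele with near-normal untreated rescue and a clearly increased IC50. Because this assay uses truncated enzyme and bypasses natural substrate recognition, she must confirm resistance in full-length USP7.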